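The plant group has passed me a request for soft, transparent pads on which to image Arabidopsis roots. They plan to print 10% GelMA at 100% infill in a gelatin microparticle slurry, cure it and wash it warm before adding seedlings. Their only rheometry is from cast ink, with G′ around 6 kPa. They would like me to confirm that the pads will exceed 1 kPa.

I can't confirm that. A modest allowance for dilution and pores would leave about 2 kPa, but this route can soften GelMA more than tenfold. Slurry particles probably become trapped and melt during washing, so even a fully filled pad may be porous throughout.

Dividing by 15–20 gives me roughly 0.3–0.4 kPa, well below their requirement. That factor is only thinly supported, so I'll call it an order-of-magnitude forecast. Before approving anything, I'll measure washed pads from three print runs against castings of the same ink under matching conditions.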